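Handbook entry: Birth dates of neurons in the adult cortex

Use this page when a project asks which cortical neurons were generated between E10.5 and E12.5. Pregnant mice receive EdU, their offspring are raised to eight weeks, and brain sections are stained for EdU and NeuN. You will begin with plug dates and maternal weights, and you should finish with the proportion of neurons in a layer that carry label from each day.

1. Mate ICR females, bringing in transgenes through the male, because rearing requires robust mothers.
2. Assign each 24-hour window to separate dams, which limits each pregnancy's exposure.
3. **Set the frequency by what the litter can survive at that stage.** Packing doses together to catch every dividing cell can leave no adults. Use 15 mg/kg intraperitoneally each time.
   - For E10.5–E11.5, inject six times, four hours apart, and budget for losing about 40% of pups.
   - For E11.5–E12.5, inject four times, six hours apart, because the six-dose course now loses nearly all pups.
4. Watch trial litters through delivery and nursing, since four-dose survival has not been quantified. Answer heavy losses with fewer, more widely spaced doses.
5. Compare newborns with single-dose controls to verify uptake. Look for roughly five to six times the labeled subplate density.
6. Report double-positive cells divided by all NeuN-positive cells in the layer. Count at several rostrocaudal levels, as the fraction varies with position.
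7. Repeat the trial for any new strain, stage, or analog, because tolerance may differ.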